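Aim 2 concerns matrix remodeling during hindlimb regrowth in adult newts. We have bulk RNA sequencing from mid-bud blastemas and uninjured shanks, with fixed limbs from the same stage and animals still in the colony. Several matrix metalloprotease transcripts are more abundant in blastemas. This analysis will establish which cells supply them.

We will test erythrocytes before crediting epidermis or mesenchyme. These nucleated cells express metalloproteases and growth factors and gather in blastema vessels, so sequencing alone cannot separate induction from extra blood. Each candidate will be measured in whole blood, blastema and shank. Candidates detected in blood will be retested in purified erythrocytes, with reactions lacking reverse transcriptase as controls. Source assignments will await in situ hybridization with red cells and vessel walls identified. Because findings differ among laboratories and may not generalize, our own sections will decide whether this explanation applies.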